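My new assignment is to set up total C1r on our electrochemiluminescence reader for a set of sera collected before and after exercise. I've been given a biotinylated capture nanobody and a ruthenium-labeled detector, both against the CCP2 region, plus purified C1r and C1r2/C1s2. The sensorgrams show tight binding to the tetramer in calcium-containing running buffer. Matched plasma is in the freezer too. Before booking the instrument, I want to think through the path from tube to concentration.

What will the nanobodies actually meet in serum? Mostly whole C1, with the tetramer attached to C1q through calcium-dependent contacts. That probably conceals their epitopes, and a more sensitive reader won't uncover them. The sensorgrams can't reassure me, as they involve one binder at a time and no C1q. Nor will I count on dilution, whatever mass action predicts, because such a sandwich can fail at 1:100 in ordinary buffer. The essential step is to take C1 apart with EDTA.

1. I'll mix 100 mL of PBS-based diluent containing 0.05% Tween-20, 0.5% BSA and 1 mL of 0.5 M EDTA. That makes 5 mM, and no calcium goes in.
2. Each serum goes into it at 1:100, so 50 µg/mL would become 500 ng/mL. I'll keep diluting in the same mixture until readings land on the curve.
3. Calibrators get identical treatment. If I use the tetramer, C1r accounts for 0.52 of its mass.
4. Samples will sit on the capture plate for two hours at 37 °C. Then I'll wash, incubate with detector, wash again and read.
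5. Preincubation may be unnecessary, so I'll compare loading at once with holding the dilutions for an hour at 4 °C.

The basis for all this is slim: it covers one pair in ELISA, and detection only. My first run must therefore include serum and purified C1r, each with and without EDTA. An increase restricted to serum would point to unmasking. Beyond that, raising the EDTA should change nothing, treated serum should match EDTA plasma, and successive dilutions should back-calculate to the same value. I'll order C1r-depleted serum and purified C1s, both of which should sit at background if there's no cross-reaction. Spiking can't replace these checks, because I might recover the added protein perfectly while missing what was already there.

I'll also mark these dilutions as unsuitable for C1 activity assays.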